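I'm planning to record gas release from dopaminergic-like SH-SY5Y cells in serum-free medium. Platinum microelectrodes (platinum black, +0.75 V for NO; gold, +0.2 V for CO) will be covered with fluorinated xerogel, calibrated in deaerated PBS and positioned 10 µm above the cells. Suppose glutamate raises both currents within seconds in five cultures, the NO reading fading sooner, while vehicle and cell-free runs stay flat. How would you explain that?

I picture a cell sitting in serum-free medium while the electrodes settle above it. Over a short wait it keeps its enzymes, haem and oxygen supply, since only the calibration buffer is deaerated. Glutamate arrives, calcium rises within seconds, and calcium-calmodulin can activate both neuronal NO synthase and constitutive haem oxygenase-2. Neither needs new protein. Each gas leaves through the membrane and crosses 10 µm in a few tens of milliseconds, so it reaches the sensor well before much could react with dissolved oxygen.

That same cell might also release dopamine or ascorbate, which I take seriously because cell-free and vehicle runs wouldn't reveal them, and both can oxidize at these potentials. But those molecules meet a hydrophobic fluorinated layer that passes small neutral gases and strongly rejects charged, polar solutes. Dopamine is mostly cationic, and ascorbate and urate are anionic. With rejection of roughly a hundredfold or more, they would have to exceed the gases by a similar factor, which is unlikely from these modestly secreting cells. A cracked coating would change that, and a dopamine spike after recording would reveal it.

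Could one gas be driving both channels? NO is barely oxidized at +0.2 V, so it shouldn't explain the gold current. CO can oxidize on platinum, but if that dominated, the platinum signal would persist as long as the gold one. Its earlier fall argues for two different species, and calibrating each electrode with both gases will quantify any overlap.

I'd explain the result as glutamate-evoked release of both NO and CO, most likely through calcium activation of those two enzymes. The NO reading plausibly fades first because its synthesis shuts down sooner and it is consumed by superoxide and haem proteins, whereas CO is comparatively unreactive. L-NAME and a haem oxygenase inhibitor would confirm the enzyme assignments.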